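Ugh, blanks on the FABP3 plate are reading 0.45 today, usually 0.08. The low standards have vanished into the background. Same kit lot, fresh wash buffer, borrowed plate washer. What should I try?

Suspect the borrowed washer first, since poor aspiration or contaminated lines can leave enough HRP to raise every well. Run two strips of blanks and low standards, washing one by machine and one by hand with five 300 µL washes, 30 second soaks and a firm blot.

If hand washing restores 0.08, stay with it, or flush the washer, clear its pins and adjust the aspiration height for your plate.

If both strips stay high, remake the wash buffer with clean water, checking the dilution and Tween, and prepare fresh conjugate. Also check that your TMB is colorless and stays so in a clean well. If it turns blue, replace it.

Rerun today's samples, because subtracting the blank won't recover the low end.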